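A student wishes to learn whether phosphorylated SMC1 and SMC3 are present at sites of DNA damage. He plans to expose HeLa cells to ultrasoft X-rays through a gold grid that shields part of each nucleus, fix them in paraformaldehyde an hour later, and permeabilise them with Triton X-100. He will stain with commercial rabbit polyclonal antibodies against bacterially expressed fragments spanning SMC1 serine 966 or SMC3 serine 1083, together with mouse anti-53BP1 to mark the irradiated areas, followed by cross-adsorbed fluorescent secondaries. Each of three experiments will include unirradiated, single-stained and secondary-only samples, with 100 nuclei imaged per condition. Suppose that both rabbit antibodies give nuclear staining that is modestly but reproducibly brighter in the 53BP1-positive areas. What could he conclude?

The meaning of the staining depends on the immunogens. Fragments made in bacteria will not carry phosphate at these serines, so spanning the site does not make the antibodies phosphospecific. The polyclonals will recognise several epitopes, most of them present whether or not the protein is phosphorylated.

Comparing irradiated with shielded regions would cancel this binding only if total SMC were equally abundant in both. Cohesin is recruited to damaged chromatin, however, and a modest accumulation could explain the entire increase. Unirradiated and secondary-only samples cannot separate recruitment from phosphorylation.

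The damaged regions also contain bright 53BP1 fluorescence, which could bleed through, but single-stained controls would reveal this, and cross-adsorption makes secondary cross-reaction unlikely.

He could conclude that SMC1 and SMC3 staining is modestly enriched at damaged regions, consistent with cohesin recruitment, but nothing about phosphorylation there. That requires antibodies raised against pSer966 and pSer1083 phosphopeptides and depleted of reactivity to the unphosphorylated sequences. Their staining should disappear after phosphatase treatment, and the present antibodies can serve as references for total protein.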